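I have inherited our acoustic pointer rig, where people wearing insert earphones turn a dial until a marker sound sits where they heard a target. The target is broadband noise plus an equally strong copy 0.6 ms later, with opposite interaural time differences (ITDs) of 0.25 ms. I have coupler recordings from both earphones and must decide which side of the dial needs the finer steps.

My recordings tempt me to choose the lagging side, because the lead-side ear has a deep notch near 590 Hz. But I need to know whether the remaining spectrum agrees. With delay D and ITD magnitude T, the gain is 2|cos(πf(D+T))| on the lead side and 2|cos(πf(D−T))| opposite. The other ear therefore gets its own notch near 1,430 Hz, and the advantage keeps changing hands. I expect little net pull from that. Only if the bands agreed, as at D = T, would I plan for the lag.

What about timing? Phase over a whole recording looks neutral, but it conceals fluctuations. After cochlear filtering, momentary ITDs lean toward the lead during envelope rises and toward the lag during falls. If listeners emphasize rises, which is plausible though unproven, the lead gains support throughout the overlap.

I will put the finer steps on the leading side. This reasoning gives me no angle, so I will collect a few pilot matches over the full dial before fixing the range.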